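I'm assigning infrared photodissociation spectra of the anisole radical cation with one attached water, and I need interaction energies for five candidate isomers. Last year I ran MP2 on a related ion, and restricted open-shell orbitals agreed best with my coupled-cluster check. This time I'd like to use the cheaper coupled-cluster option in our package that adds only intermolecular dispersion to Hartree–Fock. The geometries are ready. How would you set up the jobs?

Most people would start with restricted open-shell Hartree–Fock (ROHF) throughout, since it worked for MP2 and the dispersion step needs a restricted determinant anyway. But your new method, HFLD, tends to rank the references the other way for these complexes. Unrestricted Hartree–Fock (UHF) usually comes closer to CCSD(T), by tenths of a kcal/mol, which can matter among isomers.

Run UHF on each isomer and its two fragments, using ghost functions for the counterpoise correction. Subtract the fragment UHF energies from that of the complex. Next, generate quasi-restricted orbitals (QROs), compute the dispersion energy with them, and add it to that difference. Keep the QRO reference energies out of this sum.

Look at ⟨S²⟩ for the cation as well as each complex. Only if you find strong contamination should you also evaluate ROHF and QRO totals. Roughly 0.95 or higher deserves attention, although no firm threshold exists.

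Use TightPNO with TCutPNO = 10⁻⁸, because looser settings blur isomer gaps, and verify one isomer with DLPNO-CCSD(T).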